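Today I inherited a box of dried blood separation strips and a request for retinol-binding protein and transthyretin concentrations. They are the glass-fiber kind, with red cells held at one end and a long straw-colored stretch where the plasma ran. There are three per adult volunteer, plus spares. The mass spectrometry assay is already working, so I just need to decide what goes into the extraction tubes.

I'll remove the 5 mm next to the red cells and keep one continuous piece of plasma zone out to 20 mm. Starting at the boundary is tempting, but that band can be almost twice as rich in recoverable protein, which would push both targets upward. Beyond it the falloff is shallow, though enough to demand identical placement. The distances aren't widely tested, so I'll first section spares every 5 mm.

Should proteins move in step between replicates, I'll apply response × (average total protein across strips / this strip's total). That also flattens real total-protein differences between volunteers, so I'm keeping both versions.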